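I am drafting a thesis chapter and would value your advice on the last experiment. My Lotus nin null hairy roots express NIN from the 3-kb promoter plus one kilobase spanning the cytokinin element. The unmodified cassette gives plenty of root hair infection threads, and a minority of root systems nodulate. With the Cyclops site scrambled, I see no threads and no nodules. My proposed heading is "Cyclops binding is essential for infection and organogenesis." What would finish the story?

Hold that heading until you have repeated the comparison with a longer enhancer. A closely trimmed fragment can leave nodulation dependent on a site it could otherwise do without.

Rebuild both cassettes with about 5 kb of native sequence: the 472-bp core, around 2.4 kb before it and 2.2 kb after it. Expect the intact version to give infected nodules roughly twice as often. Score threads, total nodules and infected nodules separately. If the scrambled version now makes nodules, even empty ones, the organogenesis requirement came from your short construct.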